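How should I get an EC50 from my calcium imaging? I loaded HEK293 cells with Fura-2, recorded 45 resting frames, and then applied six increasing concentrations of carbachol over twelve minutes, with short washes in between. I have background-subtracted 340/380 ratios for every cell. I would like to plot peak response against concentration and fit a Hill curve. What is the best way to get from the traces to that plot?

Best answer: The usual first move is to subtract a constant resting ratio, but that can distort your curve. The 340 and 380 signals can fade at different rates, giving each successive dose a different error.

Fit D(t) = a·exp(−bt), with b of either sign, to the field-averaged ratio before the first dose. Leave out washes and final frames, where calcium may still be raised. Extrapolate, multiply each trace by D(0)/D(t), and then subtract baselines and measure peaks. Twelve minutes is a long extrapolation, so confirm that nonresponding cells stay flat before fitting the Hill curve.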